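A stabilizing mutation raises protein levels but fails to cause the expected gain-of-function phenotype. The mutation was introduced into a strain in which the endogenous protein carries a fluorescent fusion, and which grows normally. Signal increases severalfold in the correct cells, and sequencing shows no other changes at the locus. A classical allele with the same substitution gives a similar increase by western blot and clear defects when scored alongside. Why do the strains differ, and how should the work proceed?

The fluorescent tag most likely impairs the protein's activity. Normal growth shows only that the fusion does enough for ordinary needs, and fluorescence reports abundance. A slightly weakened protein can accumulate severalfold and still fall short of the activity that causes defects. Because the classical allele gives a similar increase and causes defects under the same conditions, failed stabilization and scoring are poor explanations.

Three possibilities remain:

1. The tag weakens the protein or blocks an interaction needed for the phenotype. Removing it should restore the defects. If a direct target is known, compare it in the tagged and untagged parents to check activity.
2. The backgrounds differ. The fusion strain may carry a suppressor, or the classical strain an enhancer or a second, causal mutation. Outcross both and sequence the entire classical locus, remembering that linked mutations can survive outcrossing.
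3. The fusion starts at a lower level, so the same fold increase falls short. Compare both mutants and both parents on one blot with an antibody against the native protein, also looking for cleavage of the fusion.

The decisive experiment is to make the substitution in the untagged parent of the fusion strain, or to remove the tag from the new mutant. Score two independent lines beside the classical allele. Defects implicate the tag. If the lines are normal, revert the substitution in the classical strain to test whether it is required there.

Use untagged alleles for functional conclusions in the meantime, and keep the fusion strains for measuring expression. For imaging alongside the phenotype, try immunostaining, the opposite terminus or a small epitope, accepting a new tag only if the stabilized version produces defects as strong as the untagged one does.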